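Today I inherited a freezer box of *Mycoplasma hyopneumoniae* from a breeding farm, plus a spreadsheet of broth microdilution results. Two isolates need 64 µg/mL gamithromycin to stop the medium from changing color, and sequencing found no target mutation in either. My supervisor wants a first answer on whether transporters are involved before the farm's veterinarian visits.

I need paired MICs with and without reserpine, and I will use 5 µg/mL. Borrowing the usual 20 from other mycoplasmas would stunt this organism, delaying acidification and imitating blocked efflux. Five can leave growth untouched yet cut some macrolide MICs by hundreds of times. The evidence is narrow, so in parallel I will compare reserpine alone against solvent alone, requiring simultaneous color change and matching daily colony counts for four days. Any lag means lowering the dose. Only then will a repeatable drop of fourfold or more count as support for efflux.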